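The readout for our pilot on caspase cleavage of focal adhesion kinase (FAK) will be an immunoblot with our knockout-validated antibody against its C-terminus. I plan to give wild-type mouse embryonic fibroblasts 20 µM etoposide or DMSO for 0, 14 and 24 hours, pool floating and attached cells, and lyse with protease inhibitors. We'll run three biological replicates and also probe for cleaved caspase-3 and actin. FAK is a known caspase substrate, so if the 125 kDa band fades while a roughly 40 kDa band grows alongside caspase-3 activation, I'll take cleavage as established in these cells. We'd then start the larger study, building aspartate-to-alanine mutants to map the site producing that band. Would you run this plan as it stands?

I need the 40 kDa band to be FAK-derived, to arise by cleavage, and to be made by a caspase, since the mutants depend on all three.

Knockout validation reasonably supports the first. Pooling floating and attached cells keeps the apoptotic population, lysis inhibitors limit cutting in the tube, and time-matched DMSO covers changes due to culture alone. Actin runs at about 42 kDa, so residual signal could mimic or mask the fragment if the two share a membrane and detection channel.

Does a band from the FAK gene have to be a cleavage product? The same locus encodes FRNK, a separately expressed C-terminal protein of about 41–43 kDa. My antibody should recognise it, and a knockout could remove it too, depending on the allele. I don't know whether etoposide raises FRNK in these cells. Meanwhile, full-length FAK could fade through reduced synthesis or other degradation, so the reciprocal changes need not mean that one band becomes the other.

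Even if it is a fragment, the attribution to caspases rests only on timing and FAK's reputation as a substrate. Calpain also cuts FAK, can release C-terminal pieces in this size range, and can be active in dying cells. Lysis inhibitors cannot undo that cutting. Cleaved caspase-3 would rise in any of these scenarios, and three replicates would simply reproduce the ambiguity. I could then build a whole aspartate panel against a band that no caspase makes.

Blocking caspases in the living cells would test this cheaply. I would choose Q-VD-OPh because it is less prone than z-VAD-fmk to inhibit other cysteine proteases. Losing the band would show caspase dependence, leaving direct cleavage for the mutants to establish.

So I would run the pilot with an added etoposide plus roughly 20 µM Q-VD-OPh arm at both treatment times, and probe FAK before actin. I would start the mutants only if the inhibitor suppresses the 40 kDa band and at least partly preserves full-length FAK.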